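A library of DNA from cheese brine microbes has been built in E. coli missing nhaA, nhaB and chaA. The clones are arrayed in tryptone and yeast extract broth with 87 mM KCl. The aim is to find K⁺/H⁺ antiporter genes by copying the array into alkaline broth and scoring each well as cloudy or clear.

The potassium supplement protects the host itself from alkali. Cloudiness reflects host tolerance plus the insert's contribution, so it identifies antiporters only when the host alone fails. With added KCl, the host manages pH 8.0, while at 8.5 even true positives may fail. It follows that you should remove the supplement, buffer at pH 8.0 with HEPES–Tris, and score at 24 hours. The nutrients provide potassium for rescue. Evidence is sparse and low-affinity transporters may be missed, so first verify that a known positive grows while vector and Na⁺(Li⁺)-only controls stay clear.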